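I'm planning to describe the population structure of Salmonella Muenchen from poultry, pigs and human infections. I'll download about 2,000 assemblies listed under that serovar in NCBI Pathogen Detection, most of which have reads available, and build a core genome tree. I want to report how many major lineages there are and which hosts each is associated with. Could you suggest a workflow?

Start by running SeqSero2 yourself on every assembly and on the available reads. Although NCBI's stored calls also come from SeqSero2, about one in twenty stored Muenchen genomes gets another name when its assembly is typed locally, usually Valdosta. The Valdosta group separates from Muenchen in genome trees, so you could easily report it as a Muenchen lineage. Why the calls differ hasn't been settled.

Keep genomes whose local calls match the stored one. Among the rest, set aside likely mixtures, flagged by multiple bettercallsal calls and SISTR quality warnings. Where reads and assembly disagree, inspect the antigen genes before renaming anything.

Where both say Valdosta, build a tree of fliC, which encodes the distinguishing flagellar antigen. Also cluster the core genome MLST profiles and the pangenome, including references for both serovars throughout.

A sensible first rule, though not a validated one, is to exclude a group when local calls, the antigen tree and clustering all support another serovar. Mark groups supported only by genome similarity as unresolved, and count lineages in the retained Muenchen set.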